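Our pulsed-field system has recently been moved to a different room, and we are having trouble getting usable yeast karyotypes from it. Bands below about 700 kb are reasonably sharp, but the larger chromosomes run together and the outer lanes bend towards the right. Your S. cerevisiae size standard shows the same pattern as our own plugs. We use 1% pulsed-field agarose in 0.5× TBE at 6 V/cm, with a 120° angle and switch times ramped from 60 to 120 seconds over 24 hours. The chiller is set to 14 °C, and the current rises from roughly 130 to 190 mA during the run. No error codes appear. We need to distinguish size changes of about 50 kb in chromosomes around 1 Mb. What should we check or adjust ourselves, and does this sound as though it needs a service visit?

This probably does not need a service visit yet. My best bet is poor buffer circulation or cooling, together with a chamber that is no longer level. The standard's behavior largely clears your plugs, and your program should normally separate these chromosomes. Some current rise is normal, but yours justifies checking the temperature.

1. Measure the chamber buffer at the start and after several hours, with the voltage off. It should stay near 14 °C. Clear kinks and airlocks, give the chiller ventilation space and set the flow to the manual's value, typically around 0.75 to 1 L/min. Start the pump before the chiller to avoid freezing the heat exchanger.
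2. Level both the chamber and the casting surface, since uneven buffer depth or gel thickness bends lanes. Make sure the gel sits securely in its frame.
3. Make fresh 0.5× TBE, checking the water supply if that changed with the room. Use the specified volume, usually about 2.2 L, covering the gel by roughly 2 mm, and precool for 30 minutes.
4. With the unit unplugged, reseat the cables and inspect every electrode for broken or loose wire. During a run, look through the closed lid for any that never bubble in either switching direction.
5. Repeat your usual program with standards in the center and both outer lanes, so you can judge the fixes before changing settings.

Once the lanes run straight, try a narrower ramp of about 70 to 100 seconds for 28 to 32 hours, keeping everything else the same. This should spread the region around 1 Mb, although the smallest chromosomes may run off. A 50 kb difference is realistic with thin, lightly loaded plug slices and the parent in an adjacent lane.

Arrange service if an electrode is broken or inactive, the buffer stays warm despite good flow, or the lanes still bend after leveling, which suggests an electrode or driver fault. Have the gel image and your temperature and current readings ready.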